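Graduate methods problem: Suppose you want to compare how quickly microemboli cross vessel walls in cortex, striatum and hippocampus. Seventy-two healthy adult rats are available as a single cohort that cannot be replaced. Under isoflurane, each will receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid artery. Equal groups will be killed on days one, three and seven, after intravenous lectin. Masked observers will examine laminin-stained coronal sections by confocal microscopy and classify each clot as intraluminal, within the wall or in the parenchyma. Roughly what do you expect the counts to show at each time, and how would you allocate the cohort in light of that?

I would expect mostly intraluminal clots on day one, more within the wall by day three, and a substantial parenchymal fraction by day seven. That timing rests on my rough recollection of rodent extravasation. However, those are fractions of the clots that remain. Rats have active fibrinolysis, and small fibrin clots can dissolve or wash onward within hours, so total counts should fall, perhaps steeply, before much crossing occurs.

Would enough remain? A hemisphere is roughly 700 cubic millimetres, and a 50 µm section through it contains about 2.5. If every clot lodged there evenly, you would see around 35 per section, with only a few in hippocampus. At 10% retention, the whole hippocampus might hold 50, which is workable with serial sections. At 1%, it would hold five, too few to divide usefully among three classes. I cannot tell which applies, because retention depends on how your clots are prepared and delivered.

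Loss also affects interpretation. If intraluminal clots dissolve while extravasated ones persist, the parenchymal percentage rises without any further crossing, and regional differences in lysis could pass for differences in crossing speed. You therefore need absolute densities and an early measure of what lodged. Classification worries me less, since lectin and laminin mark the two sides of the wall and observers are masked. Unequal delivery between animals is largely handled by comparing regions within each rat.

Committing 24 rats to each day thus risks spending an irreplaceable cohort on nearly empty late sections. I would first use six, three killed at about two hours and three on day seven, and count them before injecting any others. If a few dozen clots persist per hippocampus, allocate the remaining 66 as 12 at two hours and 18 on each planned day. If they do not, use that allocation with a lysis-resistant embolus, such as microspheres, accepting that the result then describes those particles.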